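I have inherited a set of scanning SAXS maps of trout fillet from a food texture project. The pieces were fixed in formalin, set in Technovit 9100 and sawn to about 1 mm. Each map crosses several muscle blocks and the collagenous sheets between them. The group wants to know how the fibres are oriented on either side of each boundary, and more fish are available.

Normally I would read orientation from the angular intensity around each native peak position, but here those rings might hold only background. This resin can remove the collagen reflections altogether while leaving broadened muscle reflections at roughly 1.4 times their original q. I cannot reason from the sturdiness of the sheets, or from ethanol-only samples, where it is the muscle peaks that disappear.

I will therefore find the peaks first. In uniformly aligned patches, I will sum sectors perpendicular to the fibres and fit two wide Gaussians plus background, starting from fresh trout positions divided by 0.7. If their positions stand in a ratio near √3, I will use those rings for orientation, with the fibre axis at 90° to the intensity maxima.

For the sheets, I need visible meridional orders of a 64–67 nm repeat in summed profiles. Without them, I will take collagen direction from polarised light microscopy.

My expectations rest on sparse bovine evidence, so I will also scan trout unprocessed and withdrawn just before the resin.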